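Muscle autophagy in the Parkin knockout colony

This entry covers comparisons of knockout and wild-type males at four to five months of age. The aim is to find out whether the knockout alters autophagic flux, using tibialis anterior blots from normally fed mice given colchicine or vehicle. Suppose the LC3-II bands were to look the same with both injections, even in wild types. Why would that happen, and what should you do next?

Colchicine restricts LC3-II clearance and usually increases the band in fed muscle. This varies between labs, however, and some fed mice show no increase. The genotypes can then appear equal without flux having been measured. Nobody knows why the response is sometimes missing. One idea, still untested, is that fed muscle keeps pace with a partial block, and another is that basal flux lies below detection.

1. Check fed wild types before committing knockouts, because their response decides the design. Use one intraperitoneal injection of 0.4 mg/kg colchicine or vehicle per day for two days.
2. Put a loading control and a known LC3-II-positive lysate on the blot. If the lysate is undetectable, fix the blot, since the other lanes cannot yet be trusted.
3. If there is a clear rise, compare genotypes fed. Fasting would be a needless burden unless you want induced flux.
4. If there is none, audit dosing, sensitivity and group size, as each can hide a response. When all are satisfactory, enter basal flux as unresolved. You have confirmed the problem without explaining it.
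5. Never compensate with extra colchicine, because 0.6 mg/kg can kill the animals.
6. Obtain explicit ethical approval before any fast, with close monitoring and humane endpoints, because the mice will lose substantial weight.
7. Add groups that have water but no food during treatment. This induces autophagy and overcomes the absent response in the tibialis anterior of males this age. Do not extend that expectation to old or frail stock.
8. Keep the fast as brief as possible to limit harm. Two days can show accumulation, so pilot any shorter period before relying on it.
9. Include both injections for every genotype and diet, since baselines may differ. Subtract vehicle LC3-II from colchicine LC3-II, compare genotypes on the same diet, and record the fasted comparison as induced flux.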